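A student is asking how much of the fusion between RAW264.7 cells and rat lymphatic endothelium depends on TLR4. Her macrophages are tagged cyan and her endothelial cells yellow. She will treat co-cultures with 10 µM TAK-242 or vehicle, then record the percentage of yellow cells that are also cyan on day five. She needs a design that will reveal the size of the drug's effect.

Attach the cells overnight in 5% serum, wash three times, and apply both treatments in serum-free, low-glucose DMEM with 1% bovine serum albumin for the five days. This follows from the readout. If vehicle wells show background B plus fusion F, and the drug blocks a fraction q, the treatments differ by qF. Serum-rich growth medium pushes F toward zero, so even strong inhibition disappears into noise. Withdrawal raises the signal roughly tenfold or more, making q = (vehicle − treated) / (vehicle − B) measurable. Obtain B from monocultures mixed at harvest, and use microscopy to check for engulfment.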